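A hasty reader, seeing normal touch sensitivity in male rats whose spinal astrocytes were activated under anesthesia, would decide that these cells cannot cause hypersensitivity. Yet activating them in awake rats does cause it. Touch and movement in the first minutes probably supply a necessary second signal.

In general, a test that shelters its subject may remove the very circumstance in which a factor acts.

**Exercise**

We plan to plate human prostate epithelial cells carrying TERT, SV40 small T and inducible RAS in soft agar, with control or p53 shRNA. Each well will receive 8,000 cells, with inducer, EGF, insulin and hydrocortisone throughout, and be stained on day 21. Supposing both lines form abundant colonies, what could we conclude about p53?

**Solution**

A negative verdict would rest on one sheltered condition, and a response that needs provoking stays invisible when nothing provokes it. Here p53 corresponds to the astrocytes, and rich medium to anesthesia. Controls may flourish because their p53 is never engaged, so we could wrongly dismiss it. The rats need stimulation allowed, whereas these cells may need support removed.

In similarly engineered mammary cells, continuous EGF, insulin and hydrocortisone can permit colonies despite intact p53, and brief withdrawal exposes the effect of knockdown. For prostate cells this is only a suspicion, so conclude just that knockdown adds nothing detectable in this medium, and run a pilot.

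Compare continuous feeding with a delayed schedule in both lines. For the latter, wash the cells, omit all three supplements from both agar layers and the overlay, induce RAS from plating, and restore the supplements on day 3. If they were masking p53, control colonies should become scarce while knockdown colonies remain plentiful.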